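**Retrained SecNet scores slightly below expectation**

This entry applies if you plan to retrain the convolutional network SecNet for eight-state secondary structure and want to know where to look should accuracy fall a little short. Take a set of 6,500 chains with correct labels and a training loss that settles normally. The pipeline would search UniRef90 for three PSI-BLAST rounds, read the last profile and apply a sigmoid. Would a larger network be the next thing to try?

Blaming network size would overlook accuracy lost in the inputs. The profile scores each amino acid at each position from related sequences, and SecNet is nearly two percentage points less accurate with round 3 alone than with rounds 1 and 2 stacked. Using round 4 or 5 alone is worse again. Later searches may be drawing in misaligned sequences or relatives with different structures. The sigmoid is a smaller drain, at about half a point.

Prepare replacement inputs as follows.

1. Run PSI-BLAST with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, and export with `-out_ascii_pssm`. An inclusion E-value of 0.001 is serviceable.
2. Remove any restriction to the top 15 hits. It costs SecNet about half a point with UniRef90, and nearly three with NCBI's NR database.
3. Verify that a profile is written from each round's hits. Where a search converges early, fill the gap with its last profile.
4. Read the raw log-odds columns. Take care here, because the neighbouring percentage columns cost SecNet two to three points.
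5. Join both 20-column blocks into 40 features per residue, then add amino acid identity and hidden Markov model features.
6. Train new weights. Any model already trained on the old inputs must keep receiving those inputs.

Experience with this change differs among laboratories, so confirm it on a subset before reprocessing everything. Search that subset once for three rounds, keeping all profiles. Train on round 1, round 3 and the stack of rounds 1 and 2, each with and without the sigmoid, over a few seeds. Score the same validation proteins and estimate noise with a paired bootstrap over proteins. For the final figure, reserve test chains below 25% identity to the training and validation sets.

Expand the subset if noise could mask a difference you care about. Then switch if the new inputs clearly win, retain the old ones if they win, and settle a draw by cost.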